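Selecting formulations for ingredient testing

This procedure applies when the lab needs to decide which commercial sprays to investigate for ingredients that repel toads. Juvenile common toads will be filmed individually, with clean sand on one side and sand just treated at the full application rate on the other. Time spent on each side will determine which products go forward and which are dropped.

1. Film for 24 hours, using infrared after dark. Toads spend about half the first hour on products they clearly avoid over a day, so brief screens can discard good candidates.
2. Score a position every 15 or 60 minutes. This saves labour and barely shifts mean occupancy, though borderline effects can lose significance.
3. Shorten filming only if a full-day pilot shows similar avoidance in both windows, which supports it for that product and setup.
4. Never drop a product on a short null result, which covers only that window. Rerun it for a full day.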